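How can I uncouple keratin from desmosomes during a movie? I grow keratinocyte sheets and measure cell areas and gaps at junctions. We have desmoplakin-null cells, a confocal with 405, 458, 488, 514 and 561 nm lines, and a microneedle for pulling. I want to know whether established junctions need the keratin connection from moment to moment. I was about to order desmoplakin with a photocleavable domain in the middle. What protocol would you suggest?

Use the noncovalent AsLOV2-Zdk2 pair. It holds moderate loads for minutes in darkness and lets go under weak blue light. PhoCl and PhoCl2c may not release promptly under tension, even with hundreds of times the intensity.

1. Pick an insertion-tolerant site between the desmosome-binding and keratin-binding regions. Build N-terminal fragment–mCherry–AsLOV2 and Zdk2–YPet–C-terminal fragment as separate chains.

2. Make the AsLOV2 a V416L variant. This matters greatly, since links reform between pulses and V416L slows that about threefold with little loss of strength. Wild type allows recovery but disrupts less reliably. Avoid fast-rebinding I427T.

3. Check your expected load. The fraction still bound after time t is exp(−t/lifetime), using about 170 seconds at 11 pN or 75 seconds at 16 pN. The pair may not suit sustained loads near 20 pN or permanent severing.

4. Express the chains together and singly in your null cells. Only the combination should restore keratin anchoring in the dark.

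5. Record a baseline with your 514 and 561 nm lines. Leave 488 nm off, as it opens the pair.

6. Pulse selected junctions repeatedly at 458 nm, starting near 3 mW/cm² with four scan iterations. If the response is weak, shorten the intervals while staying below exposures that affect controls.

7. Repeat the same illumination with light-insensitive AsLOV2, combining C450A, L514K, G528A, L531E and N538E. It should show no response.

8. Follow both colors to verify release, compare areas and gaps with baseline, and check that unlit junctions persist.

9. Repeat while pulling with your needle. Expect disconnected desmoplakin to break junctions only under external stress, so a quiet resting sheet does not make the link dispensable. Split position also affects the response.

Support for this approach comes only from talin and desmoplakin in cultured cells, so validate rescue and release in your own line.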